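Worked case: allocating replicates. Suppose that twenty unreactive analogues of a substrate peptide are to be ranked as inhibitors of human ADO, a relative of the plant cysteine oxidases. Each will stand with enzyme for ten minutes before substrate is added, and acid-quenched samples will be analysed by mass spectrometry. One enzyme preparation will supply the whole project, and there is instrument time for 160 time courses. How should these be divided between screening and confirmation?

Variation between enzyme batches would normally shape the design, but a single preparation removes it.

More consequential is that every test reaction begins with the enzyme exposed to an imitation of its substrate. Binding without turnover can leave an enzyme with altered activity when the real substrate arrives. Any such change recurs in every replicate and is missing from every vehicle control, so repetition only makes the wrong answer more precise.

In Arabidopsis PCO4 the change is upward. Preincubation with unreactive mimics can multiply the rate several-fold and disguise an inhibitor as an activator, probably through a lingering active conformation. ADO need not behave alike, but if it does, the ten-minute wait could push real inhibitors down the ranking, and the confirmation runs would go to the wrong peptides.

The first allocation should therefore settle the order of addition. Take three analogues, vehicle and an unrelated peptide. Run each in triplicate, both preincubated and added together with substrate, which uses 30 time courses. Sample early, since faster reactions leave the linear range sooner, and divide each rate by that of its own vehicle control.

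Screen by simultaneous addition unless the pilot shows that the orders agree, or that waiting strengthens inhibition. Twenty analogues and two controls in triplicate take 66 time courses. Spend the remaining 64 on dose-response curves, using the same order as the screen, for candidates whose ratios fall below one by more than the control scatter.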